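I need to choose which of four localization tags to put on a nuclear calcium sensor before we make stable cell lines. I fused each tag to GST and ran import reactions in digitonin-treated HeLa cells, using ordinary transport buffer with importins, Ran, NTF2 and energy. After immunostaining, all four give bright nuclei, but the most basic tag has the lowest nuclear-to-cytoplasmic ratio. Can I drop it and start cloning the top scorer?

Rerun all four with 0.01% Triton X-100 during import before choosing. Cargo adsorbed to residual cytoplasm survives washing, so your ranking may partly reflect stickiness. So little detergent can reduce adsorption without stopping nuclear accumulation, and it seems slightly better than 1% BSA. Don't retreat to 0.1% BSA for fear of leaks.

Experience with this is sparse, so include untreated and 1% BSA comparisons. Verify that incubated nuclei exclude a PARP antibody in detergent-free staining, but admit it after 0.25% Triton. Then rank your tags under the lowest-background condition that preserves exclusion.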